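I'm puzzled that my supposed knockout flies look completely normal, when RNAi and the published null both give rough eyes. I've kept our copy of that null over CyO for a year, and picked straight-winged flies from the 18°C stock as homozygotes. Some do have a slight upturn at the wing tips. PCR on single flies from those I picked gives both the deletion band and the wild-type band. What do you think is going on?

Your straight-winged flies are almost certainly still null/CyO heterozygotes. Curly is temperature sensitive, and flies raised at 18°C can have nearly flat wings. That explains the upturned tips, the two PCR bands and the normal eyes, with CyO supplying the wild-type copy. The deletion band shows that you still have the allele.

Put some parents in fresh, uncrowded vials at 25°C, remove them after three days, and score the offspring from about day ten. Warming the existing adults won't help, because the curl is set during pupal development. Sort by wings and eyes separately, then run PCR on about eight flies from each class, alongside wild-type and no-template controls. True homozygotes should have straight wings and rough eyes, and give only the deletion band. If they are fully viable, expect about a third of the adults, though mutants often emerge late, so keep scoring for several days.

If every fly is now Curly, the homozygotes are dying. Check whether the published null was fully viable, since a chromosome kept balanced can pick up unrelated recessive lethals. Cross your stock to a deficiency covering the gene, or to an independent allele, and look at the non-Curly offspring. Rough eyes there would confirm your null, and you can use that combination for experiments while you outcross the chromosome or request a fresh copy.

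If instead you still get truly straight-winged flies with both bands at 25°C, suspect that a wild-type chromosome has entered the stock. Cross single males to a fresh balancer stock, and rebuild from the lines that carry the deletion by PCR.

For the longer term, I'd rebalance over a CyO carrying GFP. You can then pick homozygotes by their lack of fluorescence at any temperature, including as larvae if you want eye discs. Set aside any data from the flies you've already picked, or relabel them as heterozygotes if you genotyped them.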